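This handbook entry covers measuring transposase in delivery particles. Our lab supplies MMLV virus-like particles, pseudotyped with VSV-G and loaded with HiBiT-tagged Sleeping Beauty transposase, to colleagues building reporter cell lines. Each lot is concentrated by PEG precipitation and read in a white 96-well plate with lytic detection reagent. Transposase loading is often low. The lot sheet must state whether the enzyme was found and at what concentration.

1. Make three independent lots with untagged transposase in parallel with the tagged lot, using the same PEG procedure. This is the step that matters most. Untagged particles can produce luminescence in the lytic assay while buffer and untransfected conditioned medium stay dark. With low loading, that light could account for the whole result.

2. Run a p30 capsid ELISA on every lot. Yields vary, so equal volumes can contribute unequal particle background.

3. Plate all lots neat, 1:10 and 1:100, together with buffer and standards. A shared plate makes readings comparable, and the dilutions locate the linear range. Background can also be linear and reproducible, so neither property proves that the tag is responsible.

4. Subtract buffer throughout, then calculate S = T − U × (Pt/Pu) from wells in that range. T and Pt are the tagged lot's reading and particle input, while U and Pu belong to the untagged control. This removes the light expected from the particles alone.

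5. Require S to exceed three standard deviations among the untagged lots, scaled to the tagged input. Use separate lots for this estimate, because repeat wells omit variation in production. Convert passing values with the standard curve. For the others, write "undetected above particle background" on the sheet.

6. Check weak positives with a transposase immunoblot, which does not depend on luciferase complementation.

7. Perform protease protection or fractionation before describing the enzyme as packaged, and treat untagged lots identically. The source of the background is unproven, and any that comes from internal proteins could survive digestion just as real cargo does.

8. Measure the background afresh if you change assay format. Untagged particles can sit near baseline in live LgBiT-expressing cells and still give signal after lysis, so a control value from one format cannot serve for the other.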